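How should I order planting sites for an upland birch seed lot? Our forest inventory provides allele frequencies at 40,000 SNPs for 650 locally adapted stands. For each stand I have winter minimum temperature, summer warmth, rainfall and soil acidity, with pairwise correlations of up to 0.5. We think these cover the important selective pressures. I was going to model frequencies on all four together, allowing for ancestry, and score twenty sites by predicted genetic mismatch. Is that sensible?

A quick ranking assembled from four single-variable fits would count shared effects repeatedly, and you have no reason to accept that bias. Your joint model is the right choice.

Separate fitting can pay off when only a few dozen populations are available to disentangle correlated variables. Joint coefficients then become so noisy that double-counting may do less harm. You have 650 stands for four moderately correlated predictors, which should be ample for separating their effects.

Standardize the variables into X and put the planting sites on the same scale. Keep every SNP that passes quality and frequency filters in Y, and pick the number of latent factors, K, from a genetic PCA. In LEA, run `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B`. For each site, let d be its environmental difference from the seed source, and calculate the geometric offset dᵀBᵀBd/L, where L is the SNP count.

Favor the sites with the smallest values, and refit on subsets of stands to confirm that the order holds. The numbers give relative prospects, so do not quote them as survival rates.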